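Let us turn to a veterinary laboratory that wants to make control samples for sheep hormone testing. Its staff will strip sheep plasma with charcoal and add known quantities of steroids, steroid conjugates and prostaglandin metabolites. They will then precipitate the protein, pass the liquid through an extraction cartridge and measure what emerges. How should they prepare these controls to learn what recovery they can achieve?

A hurried extraction would probably set their expectations too low. In spiked, stripped plasma, immediate precipitation recovers less than precipitation after proteinase K digestion, and pretreating with phosphoric acid lowers recovery. Take that as your starting assumption for sheep.

So leave the acid on the shelf. For every 250 µL of plasma, use 5 µL of the enzyme at 20 mg/mL and 5 µL of 0.25 M calcium chloride. Shake for a quarter of an hour at 37 °C. Then precipitate with zinc sulfate and methanol, spin, and load onto HLB at about 25% methanol.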